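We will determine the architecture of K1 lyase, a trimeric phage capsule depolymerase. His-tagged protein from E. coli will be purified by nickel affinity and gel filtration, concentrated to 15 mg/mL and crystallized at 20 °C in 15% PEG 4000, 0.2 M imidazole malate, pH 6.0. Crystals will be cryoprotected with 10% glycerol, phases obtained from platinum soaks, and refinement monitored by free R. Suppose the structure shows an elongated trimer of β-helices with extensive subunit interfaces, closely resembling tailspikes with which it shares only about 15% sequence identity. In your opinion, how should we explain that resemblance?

I first wonder whether handling could manufacture the trimer. The His tag and stray nickel can bridge subunits, while concentrated protein and PEG favour packing contacts. Those effects would hardly create extensive interfaces along an elongated molecule already known to be trimeric.

Could the additives distort the fold? Imidazole, malate and glycerol may occupy sugar-binding pockets, pH 6 may alter side-chain protonation, and platinum binds exposed methionines and histidines. These are local changes, far too small to build a β-helix. Experimental phasing also means the resemblance was not imported from a tailspike search model.

That leaves convergence. A repetitive β-helix could arise independently, and 15% identity cannot establish homology. However, close similarity in both fold and assembly, among phage proteins that all engage surface polysaccharides, is more economically explained by inheritance.

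I would interpret K1 lyase as a probable distant relative of the tailspikes, with structure conserved long after sequence similarity faded. The fold tolerates many substitutions while preserving a stable trimer and long binding grooves, so specificity and catalysis can diverge, and phage module exchange can spread the scaffold. Matching end caps and loop insertions would strengthen that interpretation, although shared architecture does not imply identical catalytic chemistry.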